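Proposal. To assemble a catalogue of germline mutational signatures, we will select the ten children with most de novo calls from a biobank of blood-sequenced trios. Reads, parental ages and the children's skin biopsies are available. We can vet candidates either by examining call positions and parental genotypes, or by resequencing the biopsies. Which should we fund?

Review. Selecting the largest differences from a baseline also selects for defective baselines. Where the baseline sample has lost something, old features are scored as new, and remeasuring the other sample merely reproduces them.

The baseline here is parental blood. If it is dominated by cells lacking part of the transmitted haplotype, the child's inherited variants become "mutations". Skin would confirm them all, and the catalogue would present ordinary polymorphisms as a hypermutation signature.

Fund the first option, since somatic deletions in parents often underlie extreme counts and survive standard filters. Plot each candidate's calls across the genome. At any cluster, compare the parents' heterozygous-to-homozygous ratios with other samples, without requiring reduced depth, as copy-neutral loss should have the same effect. Mask regions of parental loss, and admit only children who retain a dispersed excess for their parents' ages.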